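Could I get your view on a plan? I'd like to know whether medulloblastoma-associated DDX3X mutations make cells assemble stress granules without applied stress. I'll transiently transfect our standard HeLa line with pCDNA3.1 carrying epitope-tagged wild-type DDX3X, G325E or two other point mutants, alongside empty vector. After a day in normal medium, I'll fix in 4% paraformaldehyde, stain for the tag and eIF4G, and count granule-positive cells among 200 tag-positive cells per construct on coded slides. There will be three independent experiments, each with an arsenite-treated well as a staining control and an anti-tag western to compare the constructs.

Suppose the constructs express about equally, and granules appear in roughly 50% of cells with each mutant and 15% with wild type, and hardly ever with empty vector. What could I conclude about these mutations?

The main thing to weigh is dose. Granule scoring is well established for endogenous proteins in stressed cells, where the granules can be attributed to the treatment. Transfection adds an RNA-binding protein that can nucleate granules itself, and your 15% with wild type, against almost none with empty vector, shows that happening. However, wild type carries the same burden as the mutants. For dose alone to explain 50% against 15%, the mutants would probably need appreciably more protein per cell, which your western argues against. A blot does average over transfected and untransfected cells, so compare granule frequency at matched tag intensity in your images. Still, it is unlikely that all three mutants would hide the same bias across three experiments. Overexpression could well inflate the absolute percentages, but it does not explain the difference.

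The stain also relies on the puncta being stress granules, whereas a mutant protein might simply aggregate. Scoring endogenous eIF4G gives you good protection here, and HeLa cells with paraformaldehyde fixation are well suited to that readout, as your arsenite well should confirm. Since DDX3X associates with initiation factors, some passive recruitment is conceivable, but bona fide granules are the likelier reading. Co-staining for G3BP1 or poly(A) RNA would strengthen it. Empty-vector cells will have no tag to select on, so score them across the field or use a co-transfection marker.

You could conclude that these three mutations increase the tendency of DDX3X to drive stress granule assembly without applied stress, giving roughly three times as many granule-positive HeLa cells as comparably expressed wild type. That is a sound effect of the mutations, and you should report it as a result of ectopic expression. It would not establish how often granules form at endogenous levels or in medulloblastoma, for which you would want knock-in cells or tumour material.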